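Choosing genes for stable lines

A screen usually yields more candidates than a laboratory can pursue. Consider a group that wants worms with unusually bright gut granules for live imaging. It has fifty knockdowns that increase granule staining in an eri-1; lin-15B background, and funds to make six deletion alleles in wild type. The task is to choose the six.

The choice depends on whether each effect keeps its direction outside the screening strain. Taking the six highest scores assumes that this strain merely magnifies wild-type responses. Many effects are indeed smaller in wild type, but an occasional bright hit may become distinctly dim.

Before ordering any edits, measure all fifty in both backgrounds at the same stage. Compute log2(knockdown / same-strain empty vector) with two-sided confidence intervals, and favor genes that brighten both. List separately those whose intervals fall on opposite sides of zero, repeat them, and look for stunted or damaged animals.

The cause of a confirmed reversal matters because a deletion removes function completely and everywhere. Weaken the RNAi in the enhanced strain by mixing in empty-vector bacteria. If staining now falls, partial and severe loss probably act oppositely, and a deletion might still be bright. If it does not, compare knockdown in gut and neurons for opposing roles. These explanations are plausible but unproven, so stain an existing mutant, where available, before spending an allele on such a gene.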